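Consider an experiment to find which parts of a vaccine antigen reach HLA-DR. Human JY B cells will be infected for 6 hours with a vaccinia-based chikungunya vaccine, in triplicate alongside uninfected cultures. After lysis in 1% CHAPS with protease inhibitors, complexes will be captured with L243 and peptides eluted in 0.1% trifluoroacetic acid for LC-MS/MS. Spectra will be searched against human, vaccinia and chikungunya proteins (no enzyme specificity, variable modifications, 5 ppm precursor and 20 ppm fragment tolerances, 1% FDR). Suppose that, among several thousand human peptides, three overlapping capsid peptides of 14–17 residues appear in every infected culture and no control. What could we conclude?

Let's start with the identifications. A 1% FDR across several thousand mostly human peptides allows dozens of errors and needn't hold for the small viral subset. Infection also changes host peptides, so absence from controls doesn't itself prove viral identity. But we would need three wrong matches to land on one capsid stretch in every infected culture, which is very unlikely at these tolerances.

Next, only infected lysates contain capsid, so our controls can't cancel capsid fragments sticking to beads or loading after lysis. How plausible is that? Protease inhibitors limit fragmentation, and peptide exchange on occupied HLA-DR is slow under ordinary cold, near-neutral lysis conditions. Nonspecific carryover would tend to give scattered fragments of varied length. We instead have overlapping 14–17-residue peptides, just what we expect from ragged trimming around a core held in the open class II groove, captured with a DR-specific antibody.

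We can conclude that this capsid region is naturally processed and reproducibly loaded onto HLA-DR in JY cultures within six hours of vaccine infection. It is a candidate CD4 T-cell epitope. We haven't established its processing route, presenting DR molecule or recognition by T cells, and undetected regions may also be presented.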